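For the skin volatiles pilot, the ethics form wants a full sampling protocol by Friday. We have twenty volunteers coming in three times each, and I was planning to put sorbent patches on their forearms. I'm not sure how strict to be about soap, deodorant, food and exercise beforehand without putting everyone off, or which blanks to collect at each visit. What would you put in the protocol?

I'd be strict about the forearms and the last few hours, and simply record the rest. Supply a fragrance free soap for the preceding two days. For 24 hours, ask for no perfume, forearm creams, swimming, alcohol, garlic or curry. On the day, allow unscented stick deodorant but no sprays or hard exercise, and ask for no washing of the arms, food, coffee or smoking for two hours. Log lapses, medication and recent meals, and book each person at the same time of day.

At each visit, rinse the inner forearm with water, pat it dry and allow 15 minutes of seated rest. Wearing nitrile gloves, apply two preconditioned PDMS patches at a measured site for 30 minutes, under foil, keeping tape away from the sorbent. Seal them in vials or desorption tubes and analyse within 24 hours, or freeze them for a consistent period.

Collect a handling blank, opened and resealed, and a room air patch exposed for 30 minutes at every visit. Add a foil and tape blank daily and an unopened patch per batch, and analyse the soap once. That is roughly 300 patches with spares.

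Cover adhesive allergy, broken skin, stopping for irritation, withdrawal, coded data and sample disposal. Request sampling of up to 60 minutes and one repeat visit, which could save you an amendment.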